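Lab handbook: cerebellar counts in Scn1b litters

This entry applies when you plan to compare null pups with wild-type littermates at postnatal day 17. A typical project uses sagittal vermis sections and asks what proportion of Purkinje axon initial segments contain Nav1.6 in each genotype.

These counts come from judging whether each segment is visibly stained. A mutant shortfall after paraformaldehyde can disappear under another protocol, leaving nearly all segments positive.

1. Compare paraformaldehyde and glyoxal with two antibodies, because one stain can overstate loss. Try glyoxal with the second antibody first.
2. Score at least three mice per genotype blind, with one landmark, to keep comparisons fair.
3. Record unsaturated intensity too, because matching fractions need not mean matching amounts.
4. Accept a shortfall only if a second protocol labeling nearly all control segments reproduces it.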